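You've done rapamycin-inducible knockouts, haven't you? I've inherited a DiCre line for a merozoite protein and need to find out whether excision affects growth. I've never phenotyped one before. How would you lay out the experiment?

I haven't done bench work myself, but the standard design is to split one synchronous culture into rapamycin and DMSO arms and follow both for three cycles. Assuming this is P. falciparum:

- Treat young rings, synchronized to about four hours, with 100 nM rapamycin for four hours (or 10 to 20 nM overnight) or matched DMSO, then wash. Treat the parental DiCre line too, to control for drug and recombinase effects.
- Seed triplicates at 0.1% parasitemia and 2% hematocrit. Count every 48 hours by SYBR Green cytometry or smears, feeding regularly and diluting both arms equally before controls reach 5%.
- Collect DNA at 24 to 40 hours for PCR of the intact and excised loci, and schizonts for a western blot or immunofluorescence.
- Smear around the first two rounds of egress. Accumulating schizonts suggest a maturation or egress defect, while rupture without new rings suggests failed invasion.
- If the protein might be an invasion ligand, run both arms in 0.5% AlbuMAX II and in 10% human serum, after two cycles adapting to each. Losing a ligand can cost little in AlbuMAX but a lot in serum, though this may not hold for yours.

Compare multiplication per cycle across three independent experiments. Expect the treatment cycle to look normal, with any drop appearing at reinvasion, or a cycle later if protein lingers.

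If treated parasites keep growing, repeat the PCR at the end before calling the gene dispensable, since a few unexcised parasites can take over.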